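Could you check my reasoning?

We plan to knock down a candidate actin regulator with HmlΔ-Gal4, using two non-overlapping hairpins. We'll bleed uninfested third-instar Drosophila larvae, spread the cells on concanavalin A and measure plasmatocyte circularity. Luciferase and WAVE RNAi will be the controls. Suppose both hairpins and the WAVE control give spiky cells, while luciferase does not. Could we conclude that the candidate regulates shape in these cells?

An off-target effect is the standard objection, but agreement between two unrelated hairpins makes that unlikely.

You are relying on a familiar driver and control, and these mislead when carried into a cell where the driver is silent or the control gene has no visible role. That happens in wasp-induced lamellocytes. HmlΔ-Gal4 is off in them and WAVE loss leaves their outline normal, so that work calls for Tep4-Gal4, with frl, Rac2 or Cdc42 as the control.

You, however, are measuring plasmatocytes. HmlΔ-Gal4 is active in those, and WAVE depletion does deform them, so both tools are being used where they work. Keep the driver and controls as planned. If the cells come out as you describe, conclude that the candidate is needed for normal plasmatocyte shape.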